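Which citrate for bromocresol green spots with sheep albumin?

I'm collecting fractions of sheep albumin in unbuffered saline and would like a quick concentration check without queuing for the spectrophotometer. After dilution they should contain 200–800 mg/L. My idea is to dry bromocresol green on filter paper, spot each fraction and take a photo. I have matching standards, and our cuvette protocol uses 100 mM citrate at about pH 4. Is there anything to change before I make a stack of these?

Best answer: Bromocresol green on paper tends to respond best at a higher pH than solution recipes suggest, so your protocol could sacrifice half the slope or more. Start with 2.5 mM dye in only 10 mM citrate at pH 5. Strong buffer flattens the calibration, and 100 mM can bend it. This guidance rests on limited work with bovine albumin, so run your sheep standards in triplicate at pH 4, 5 and 6 together. Read the red channel at 15 minutes and keep the steepest response that stays linear across your range, even if its blank isn't yellow.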